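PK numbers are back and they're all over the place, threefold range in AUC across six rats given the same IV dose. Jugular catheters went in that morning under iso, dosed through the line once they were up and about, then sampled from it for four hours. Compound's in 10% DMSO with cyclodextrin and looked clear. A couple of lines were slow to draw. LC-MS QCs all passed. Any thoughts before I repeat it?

My best bet is dosing and sampling through the same line. A compound that needs DMSO and cyclodextrin may well stick to tubing, then leach into your samples, and even a trace of dosing solution swamps plasma levels. Passing QCs wouldn't catch that. Dose through a tail vein or separate femoral catheter and keep the jugular for sampling.

Next are the slow lines. A poor draw can leave samples diluted with lock solution, and a misplaced tip can deliver part of the dose outside the vein. Confirm free blood return before dosing, withdraw two to three dead volumes before each sample, and check tip position at necropsy. Same-day surgery may add scatter through temperature and liver blood flow, so allow two to three days of recovery. Rats can keep cooling after isoflurane even once they're up and about, which may slow clearance, so if you must dose that day, keep cages half over a 37°C mat and check temperatures through sampling. Precipitation on injection is also possible despite a clear solution, so try diluting it into warm plasma, and dose over about a minute.

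Before using more rats, overlay the six curves on a log scale and mark the slow lines. Very high early points, especially with an implausibly small volume of distribution, suggest contamination. Parallel curves at different heights suggest different delivered doses, a late peak suggests extravascular dosing, and isolated dips suggest dilution. Similar starting levels with different slopes point to clearance. Also check how much of each AUC is extrapolated.

Then run a mock dose through a spare catheter, flush as usual, draw blank plasma through it and assay that. Assaying the delivered solution will also show any loss to the tubing.

For the repeat, weigh the syringes before and after dosing, keep an aliquot of the formulation, and take a paired jugular and saphenous sample at an early time point. If those agree and the spread persists, try a crossover in the same rats to see whether the differences follow the animal.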